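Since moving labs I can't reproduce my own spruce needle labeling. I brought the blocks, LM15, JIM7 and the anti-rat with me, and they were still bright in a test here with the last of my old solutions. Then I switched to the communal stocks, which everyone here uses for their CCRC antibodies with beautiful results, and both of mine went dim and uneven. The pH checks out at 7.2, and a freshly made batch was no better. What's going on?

The communal buffer probably has too much salt for your antibodies. CCRC protocols commonly use 10 mM potassium phosphate with 0.5 M NaCl, against about 0.14 M in ordinary PBS. That suits CCRC antibodies but can make LM and JIM labeling dim and uneven, probably by weakening their binding. It would still read pH 7.2, and a fresh batch would behave just the same. Your test with the old solutions already clears the blocks, antibodies and microscope.

1. Read the recipe for its NaCl content, and check that a concentrate isn't being used at the wrong dilution.
2. Make your old buffer, or 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl (5.84 g/L). If your old one was standard PBS (137 mM NaCl, 2.7 mM KCl, 10 mM disodium phosphate and 1.8 mM monopotassium phosphate, pH 7.4), stay with that. Use it for every wash and the secondary dilution, and as a precaution for the block and primary too.
3. Label adjacent sections with JIM7 in your buffer and the communal one, keeping everything else the same, and image at one exposure with a no-primary control for each. If lower salt restores the signal, confirm with LM15 and keep your own bottle. The CCRC users needn't change theirs.
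4. If both are dim, swap the other communal solutions one at a time, starting with the blocker, then the mountant. Try 3% nonfat milk in your own buffer without detergent, and your old antifade. If that fails, remake everything with water from another source.

If a communal secondary mix has crept into the procedure, go back to your own anti-rat, because theirs will be anti-mouse.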